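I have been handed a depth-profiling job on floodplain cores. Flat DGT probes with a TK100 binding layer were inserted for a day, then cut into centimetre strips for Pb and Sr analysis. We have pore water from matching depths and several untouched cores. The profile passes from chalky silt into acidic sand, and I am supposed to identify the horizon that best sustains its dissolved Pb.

My first thought is to plot R = cDGT/csolution against depth, but that assumes the probe only removes metal. TK100 trades protons for cations whether it sits in a piston or a flat probe. The added acid may strip Pb from the neighbouring soil, making R some three to ten times what Chelex would give.

That could change the shape of my profile. The sand probably buffers least, so it could come out on top merely because the probe disturbed it most. Nor can I assume that chalk protects the silt.

I will put Chelex and TK100 probes into the spare cores, well apart, with matching time, moisture and temperature. For every strip I will calculate cDGT = MΔg/(DAt), from bound mass M, diffusion layer thickness Δg, diffusion coefficient D, exposed strip area A and time t. Wherever TK100 is clearly higher, Chelex decides the ranking. Acidification is still an inference, so I will also compare pH at the probe face and farther away. The original strips remain useful for Sr and isotope work.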